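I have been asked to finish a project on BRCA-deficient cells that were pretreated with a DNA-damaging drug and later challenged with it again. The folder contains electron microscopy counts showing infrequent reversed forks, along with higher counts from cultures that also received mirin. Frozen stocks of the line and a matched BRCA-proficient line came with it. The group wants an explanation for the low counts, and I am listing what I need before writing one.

Mirin can restore reversed forks whether they were degraded or scarcely formed, since it also suppresses detectable gaps and possibly reroutes repriming forks. So far, I can only call these counts mirin-sensitive.

I need fibers under the same dosing, with challenge alone as my positive control for degradation. I also need mirin-free reversal counts from the proficient line, with and without pretreatment, because its reversed forks are protected. If pretreated deficient cells show shortening that mirin prevents, I will infer degradation. If their tracts hold and proficient cells lose reversal, I will favor suppressed formation.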